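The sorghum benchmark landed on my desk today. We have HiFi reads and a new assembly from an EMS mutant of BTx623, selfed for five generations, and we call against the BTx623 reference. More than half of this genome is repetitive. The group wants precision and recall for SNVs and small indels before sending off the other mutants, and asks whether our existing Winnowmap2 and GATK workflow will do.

Ordinarily I would align, trust high mapping quality and score inside a confident mask, whose weakness is that it cannot control where reads came from. When a plant carries sequence missing from its reference, those reads pile onto related repeats and can do more damage than polyploidy. There I would tentatively expect Winnowmap2 to trail minimap2, despite their tie in humans, and I would simulate reads and filter them by origin.

But this mutant came from BTx623, and so did the reference. EMS mostly changes single bases, so essentially every read has a proper home. I have no reason to switch aligners or build that simulation.

I'll align the assembly with minimap2 asm5 and take truth variants from the one-to-one regions. Then I'll run our workflow with HaplotypeCaller at ploidy 2, dropping calls with quality by depth under 2, or under 5 for one-base indels. The group will get precision P, recall R and F1 = 2PR/(P+R) at a few depths, with SNVs apart from indels and detection apart from genotyping.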